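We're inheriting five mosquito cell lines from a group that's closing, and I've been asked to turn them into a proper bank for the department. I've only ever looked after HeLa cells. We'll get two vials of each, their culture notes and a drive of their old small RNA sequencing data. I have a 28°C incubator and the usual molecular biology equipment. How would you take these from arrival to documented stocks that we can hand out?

I'd make a tested master and distribution stock from one vial of each, keeping the second in liquid nitrogen as insurance. Before the group closes, get their medium, serum details and transfer paperwork, and clear any infection history with your safety officer.

- Thaw one line at a time, at about 28°C, into a T25 with its original medium. L-15 and Schneider's need no CO2, whereas MEM does. Keep separate bottles per line.
- Keep them denser than HeLa, splitting 1:2 to 1:4 by pipetting or gentle scraping. Recovery can take weeks, and floaters are often alive. Freeze a few vials early.
- Grow without antibiotics, test for mycoplasma and confirm species by COI barcoding, which won't distinguish lines from the same species.
- Assemble and BLAST the old small RNA reads for viruses, then check your cultures for the hits by RT-PCR. Run a densovirus PCR on all five, with two viral targets and a host control, since infected cells can yield no densoviral small RNAs even in a good library. Record lines without viral reads as "undetermined" until tested directly. Persistent infections are common and usually just need declaring and separate handling.
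- Slowly freeze ten master vials at about five million cells each in medium with 20% serum and 10% DMSO. Expand one into twenty distribution vials, test-thaw both batches and split storage between two tanks.

Send each vial out with a sheet giving provenance, passage, medium, split ratio, a photograph and dated test results.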